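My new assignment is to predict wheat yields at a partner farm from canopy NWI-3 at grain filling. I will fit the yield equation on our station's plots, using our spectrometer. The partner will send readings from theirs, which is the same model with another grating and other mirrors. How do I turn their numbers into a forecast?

Configurations differing like these give offset NWI-3 in wheat, which would bias my forecasts, and I can't rely on white referencing to fix it. So we will first read the same wet and dry plots simultaneously, each working as usual. If the paired differences would barely move a forecast, I will use their numbers directly. If a systematic gap matters, I will convert to our scale, trying the mean difference first, and verify on other plots. Without usable pairs, I will only compare their plots with one another and withhold the forecast.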